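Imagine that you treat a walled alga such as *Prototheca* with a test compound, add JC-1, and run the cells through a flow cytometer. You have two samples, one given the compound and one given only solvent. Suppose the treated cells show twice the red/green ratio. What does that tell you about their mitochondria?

You cannot yet say that potential rose, or even "consistent with hyperpolarization". In one *Prototheca wickerhamii* strain, the depolarizer CCCP can raise this ratio too, and we don't know why. Your alga may or may not do likewise, so run vehicle and CCCP every time. If CCCP clearly lowers the ratio, and treated cells are intact and free of drug fluorescence, read it normally. If it doesn't, resist flipping the scale, because the dye may not be tracking potential. With today's two tubes, report the shift and the missing control, and claim at most a possible mitochondrial perturbation of unknown direction.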